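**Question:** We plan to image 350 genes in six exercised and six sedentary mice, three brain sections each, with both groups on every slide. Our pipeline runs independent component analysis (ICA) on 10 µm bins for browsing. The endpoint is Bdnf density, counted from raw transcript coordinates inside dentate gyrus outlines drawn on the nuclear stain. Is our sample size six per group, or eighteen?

**Best answer:** Slide effects are the obvious worry, but putting both groups on every slide keeps them from posing as an exercise effect.

I did pause at the search for shared variation among very small samples. When each holds few counts, related measurements may barely vary together. That is probably why cell-sized bins, with panels like yours, can give components describing single genes. Anyone reading cell types from them would need a width above the point where such components multiply, often about 40 µm.

Your endpoint, however, takes its counts from raw coordinates and its boundaries from a stain. The components may well fragment, but neither number passes through them, so leave the pipeline as it is. For each mouse, divide the Bdnf count summed over its three sections by the summed outlined area, and compare six values with six.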